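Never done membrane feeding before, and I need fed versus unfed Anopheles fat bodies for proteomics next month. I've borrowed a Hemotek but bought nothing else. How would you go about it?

I'd feed defibrinated sheep or rabbit blood, ideally whichever your colony is used to, and dissect at 24 hours, around peak vitellogenesis. Order 25 to 50 mL, refrigerate it and use it within two weeks. If you use red cells plus serum instead, choose serum that hasn't been heat-inactivated, since heating alters blood proteins and may change the response you're measuring. You also need Parafilm, fine forceps, PBS, protease inhibitors, low-bind tubes and a dissecting microscope. Check that the Hemotek came with reservoirs, O-rings and plugs.

Split one cohort of mated females, 4 to 6 days old, into cages of about 50. Replace sugar with water in both groups 12 hours beforehand. Stretch Parafilm thinly over the reservoir, secure it, load the blood (usually 1 to 3 mL) without bubbles and check that it reaches 37°C. Rest the feeder on the mesh for 30 minutes in darkness, ideally at their dusk. If they're reluctant, breathe into the cage and rub the membrane on your wrist, or try collagen membrane. Chill both groups briefly, keep only fully engorged females in the fed group, and return sugar to both. Controls should never be offered blood, since females that refuse are a biased sample.

Dissect in cold PBS with inhibitors, alternating between groups. Pull out the gut and ovaries by the last abdominal segments and keep the abdominal wall with its attached fat body. This is the standard preparation, though it includes cuticle and muscle. Scraping off the fat body gives cleaner material but lower yields. Discard any specimen whose midgut bursts, because blood proteins will swamp the signal. Rinse, freeze on dry ice and store at minus 80°C.

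Aim for four independent cohorts, with 10 to 20 abdomens per condition from each. Ask your facility about lysis buffer (SDS with S-Trap or SP3 cleanup suits fatty tissue), and include the blood species in the search database.

Do a practice run this week to check feeding rate and protein yield. A strong vitellogenin band near 200 kDa in fed samples on a Coomassie gel will confirm the response.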